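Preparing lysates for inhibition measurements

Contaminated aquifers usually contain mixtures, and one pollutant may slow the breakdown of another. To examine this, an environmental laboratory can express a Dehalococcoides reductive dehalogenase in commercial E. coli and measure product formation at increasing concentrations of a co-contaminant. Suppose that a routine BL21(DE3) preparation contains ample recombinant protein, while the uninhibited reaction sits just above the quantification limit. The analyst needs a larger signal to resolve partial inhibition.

Signal depends on the amount of enzyme that has folded and acquired cobalamin and both iron-sulfur clusters. Driving expression harder may therefore add only inactive protein.

Where no strain engineered for cluster assembly is at hand, the preferred starting point is DH5α with the dehalogenase under trc control. Its advantage over BL21(DE3) can be severalfold, and it can give useful activity with native B12 uptake alone. A second plasmid, high-copy pRSFDuet bearing btuCEDFB, can raise cobalt loading and activity by a further factor of about two. This benefit does not require T7 polymerase, whatever the vector map suggests, so the helper should not determine the host.

The ranking has not been established across the enzyme family, and a Dehalococcoides protein needs its own check. Prepare the two hosts with the same plasmids, and include a DH5α culture whose helper lacks the insert. Keep induction, lysis and assay anoxic, and supply electrons with titanium(III) citrate and methyl viologen. Use the preparation giving the most product per amount of cells for the entire inhibition series.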